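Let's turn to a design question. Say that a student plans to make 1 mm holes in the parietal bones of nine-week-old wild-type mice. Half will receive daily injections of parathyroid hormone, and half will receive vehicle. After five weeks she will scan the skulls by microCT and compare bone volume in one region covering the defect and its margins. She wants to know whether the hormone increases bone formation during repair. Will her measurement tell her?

It will. Think about when a single volume becomes a concern in this model. Repair bone grows on the outer surface, at the leading edge and on the dural surface, with the dural side supplying more than half. If you delete a gene using a driver that largely misses one of those places, as SMA-CreERT2 misses the dural side, the scan can come back negative despite a real loss at the others. That is when you need to outline each site on sections.

Now look at her groups. The animals are wild type, and the only difference between them is a hormone delivered through the circulation. Nothing in her design confines the intervention to one lineage of cells. She is asking whether the injured skull makes more bone, and total volume addresses that directly.

So she should use the same region, scan settings and threshold for every mouse, keep the analyst unaware of treatment, and compare hormone with vehicle. Her microCT plan can go ahead as written.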